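## Laser anchors can let go

In gastrulating Drosophila embryos, femtosecond-laser cauterization immobilizes epithelium, and bilateral ventrolateral rows inhibit mesoderm internalization. It is unsafe, however, to focus roughly at the apical side and assume the anchor is permanent. Anchors can detach, allowing delayed invagination, and ectoderm can tear away from them.

Bench experience, rather than a matched comparison, is that a few micrometres of depth matter. Focusing at the interface between epithelium and vitelline membrane can hold tissue throughout invagination. Focusing 2–5 μm below the tissue surface gives an anchor that resists, then detaches and lets more normal movement resume.

## Making and monitoring anchors

The following is a workable protocol.

1. Start with membrane-labelled embryos before furrow formation.
2. Fill the objective's back aperture and focus on the apical side, as close to the vitelline membrane as possible. Reserve the deeper focus for temporary restraint, without counting on a particular release time.
3. Expose each spot for 40 ms at 200 mW average power, measured at the back aperture.
4. Build an anterior–posterior row, refocusing to follow the embryo's curvature. Allow 12–20 s for 150 μm, and expect bright fluorescence at the site.
5. Image every 15–20 s throughout invagination. Inspect kymographs for detachment or tearing, and interpret movement after release separately.

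## Why depth may matter

A possible explanation is that the laser fuses tissue to the stationary vitelline membrane, so a deeper focus makes a weaker bond. Alternatively, release may depend on local pulling force and laser damage to cells, which would make dose and row position important. Monitoring protects your interpretation whichever explanation is right.

## Scope and troubleshooting

These settings apply to Gap43::mCherry embryos on a custom 1,030 nm, 50 MHz system with a 25×/1.1 NA water objective transmitting 63%. Treat them as starting values for other optics, stages or species. Holding beyond mesoderm invagination is untested, so keep monitoring for as long as you need restraint.

If your system differs or anchors fail, make matched left and right rows at the interface and 2–5 μm deeper in several embryos, alternating sides, and record which releases first. Keep the depth rule if deeper rows consistently go first; otherwise, adjust dose and row position and look for tearing beside the anchor.

By default, focus at the interface, refocus along the row, and track every anchor through invagination.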